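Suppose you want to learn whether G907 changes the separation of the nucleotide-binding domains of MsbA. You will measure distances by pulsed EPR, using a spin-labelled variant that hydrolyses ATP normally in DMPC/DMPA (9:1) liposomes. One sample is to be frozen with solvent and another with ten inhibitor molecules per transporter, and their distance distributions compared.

**1. Would identical distributions show that G907 inhibits without moving the domains?**

No, because the transporter might hardly be inhibited. Ten molecules per MsbA reduce ATPase activity in native-like POPE/POPG (4:1), but it takes some 300 to reduce it substantially in DMPC/DMPA. Normal turnover without the drug gives no warning of this.

**2. Why might the lipids matter so much?**

The binding pocket is accessible from the membrane, and G907 appears to enter DMPC/DMPA bilayers less readily. That is one candidate cause, although a less accessible pocket or weaker binding could also be responsible. You can find a working dose without settling which.

**3. What should you do before freezing anything?**

Put the labelled variant into both mixtures at the same lipid-to-protein ratio. Measure ATPase rates with solvent and with 10, 100 and 300 molecules of G907 per transporter, holding temperature and preincubation time constant. No response in either means checking the compound and assay, while a low-dose response in both lets you keep your lipids. Given the expected outcome, a response at a much lower dose in POPE/POPG, prepare both EPR samples in that mixture.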